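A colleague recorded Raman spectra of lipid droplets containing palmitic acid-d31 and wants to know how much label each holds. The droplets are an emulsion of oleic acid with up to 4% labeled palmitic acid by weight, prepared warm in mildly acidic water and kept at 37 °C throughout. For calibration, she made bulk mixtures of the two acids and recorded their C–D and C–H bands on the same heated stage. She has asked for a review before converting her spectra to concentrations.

Keep the palmitic acid-d31/oleic acid standards and proceed with the ordinary calibration.

Such standards cause trouble when they are used to read chain order in palmitate-loaded cells. Droplets in those cells can have a narrow, low-wavenumber C–D band that the acid mixtures fail to reproduce, which calls for references made from the phospholipids DPPC-d62 and DOPC. Her droplets, however, are a warm, dilute solution of palmitic acid in oleic acid. Samples and standards are the same liquid, so there is no ordered state for the standards to miss.

She can finish as follows.

1. Make sure the weighed standards bracket the samples, for example at 0, 1, 2, 3, 4 and 5% label, and are fully dissolved at 37 °C.
2. Record about ten positions in each with the settings used for the droplets, and confirm that the positions agree.
3. Subtract the appropriate measured background from every spectrum, using the surrounding water for the droplets. Exclude droplets with too little signal.
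4. Remove a local linear baseline, then integrate the C–D band over 2000–2300 cm⁻¹ and the C–H band over 2800–3050 cm⁻¹. Divide the first area by the second to obtain R.
5. Fit the standards to R = km + c, where m is the mass ratio of labeled palmitic acid to oleic acid. Inspect the residuals and check the line with a separately weighed mixture.
6. Overlay a few normalized droplet spectra on the nearest standards to confirm that the band shapes agree.
7. Calculate m = (R − c)/k for each droplet and convert it to weight percent as 100m/(1 + m).

She should report the concentrations with uncertainties from her own replicates. A phospholipid series would only make her standards less like her samples.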